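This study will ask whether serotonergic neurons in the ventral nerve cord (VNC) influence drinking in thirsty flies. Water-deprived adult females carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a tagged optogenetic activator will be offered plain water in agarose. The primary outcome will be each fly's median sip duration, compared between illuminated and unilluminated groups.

**Basis for interpretation.** This intersection labels a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons in addition to VNC cells. A light effect alone will therefore not locate the cells responsible. Sip lengthening is established for males starved about a day and given 5 mM sucrose, so for water drinking in females we will use a two-sided comparison.

**Anatomy.** We will image the activator's tag in the brains and cords of several experimental females. Full Trh-Gal4 flies and siblings without the activator will be acquired at identical settings to establish detection and background. These images will define the labeled population and will not be treated as evidence of function.

**Localization.** If drinking changes, we will attempt to suppress the brain expression, verifying its loss and the preservation of VNC expression. Modified and original flies will be tested together, equally deprived, each with unlit controls. An undiminished effect will direct follow-up to the VNC. A reduction only in the modified flies will extend it to SEL and PLP.

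**Reporting.** Our primary conclusion will assign any effect to the VNC, SEL and PLP neurons collectively.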